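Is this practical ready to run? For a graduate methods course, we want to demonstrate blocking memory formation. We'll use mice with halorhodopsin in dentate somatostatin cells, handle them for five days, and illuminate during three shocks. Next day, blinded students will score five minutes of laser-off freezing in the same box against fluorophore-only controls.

Best answer: Notice that something present throughout the shocks is gone at the test. Retrieval can come to depend on the internal conditions of learning, so withdrawing them can mimic amnesia. Your silencing probably steers the memory into disinhibited cells, and although natural recall can stay intact, the box alone might reactivate them poorly. Students could then record "never learned" for a mouse that did. Not every lab gets the same result, so check with your own mice.

Low laser-off freezing can't demonstrate blocked formation, so add renewed silencing before that test. Use the training light settings, without shocks, for two minutes off, three on and two off. Run it in the training box and a clearly different one, with half the mice starting in each, since some manipulations restore freezing only in the original setting. Include opsin mice shocked without light. Have students plot 30-second bins: a reversible rise confined to opsin mice trained under light means that a memory formed.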